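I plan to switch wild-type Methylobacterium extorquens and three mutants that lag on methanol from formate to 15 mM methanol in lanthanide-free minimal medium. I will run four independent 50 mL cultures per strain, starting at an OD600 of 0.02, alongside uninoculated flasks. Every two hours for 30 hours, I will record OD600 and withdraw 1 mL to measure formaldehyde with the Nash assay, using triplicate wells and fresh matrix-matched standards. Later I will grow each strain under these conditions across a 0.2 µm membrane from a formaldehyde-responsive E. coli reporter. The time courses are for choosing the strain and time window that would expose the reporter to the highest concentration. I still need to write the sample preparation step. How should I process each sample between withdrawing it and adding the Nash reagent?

The reporter will sit behind a 0.2 µm membrane, so it will encounter only formaldehyde that has left the Methylobacterium cells. The quantity I need is therefore the concentration in the medium. A mutant could lag because of formaldehyde held inside its cells while releasing little of it.

That argues against quenching whole culture with trichloroacetic acid, as I might for an enzyme reaction, or adding Nash reagent directly to the suspension. Acid and heat could release intracellular and reversibly bound formaldehyde. The contribution may be small at these densities, but it could differ among mutants, and the reporter would never see it. Cells left in the wells would also scatter light at 412 nm, increasingly so as the cultures grow.

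The cells remain active after withdrawal and still have methanol available, so they can keep making or consuming formaldehyde until I remove them. A quick spin would probably be adequate, but filtration takes seconds and matches the barrier in the later experiment. Freezing before separation would risk leakage from damaged cells.

Once the cells are gone, I see little need for cleanup. Minimal medium should contain too little protein to warrant precipitation. Methanol and carried-over formate do not themselves give the Nash color, and the uninoculated flasks will reveal any formaldehyde background. Matrix-matched standards cover effects of the salts. Sixteen withdrawals will remove about a third of each culture, but equally across strains, and 1 mL should yield enough filtrate for three wells.

I am confident that cell-free medium is the right fraction for choosing the strain and window, although diffusion and consumption by E. coli will probably make the actual exposure lower than the flask value.

I will pass each sample immediately through a small, low-binding 0.2 µm syringe filter into a chilled tube, with no lysis or acid treatment. I will keep the filtrate capped on ice and assay it within that sampling interval, mixing it with an equal volume of Nash reagent in triplicate. The standards and uninoculated samples will go through the same type of filter, so that any loss or background from the membrane is shared.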